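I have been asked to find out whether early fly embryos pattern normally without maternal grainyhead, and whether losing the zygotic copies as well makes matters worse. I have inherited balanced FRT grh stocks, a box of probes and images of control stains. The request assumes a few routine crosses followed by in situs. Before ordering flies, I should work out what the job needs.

My default would be ovoD, but the standard 2R chromosome dies over grh alleles. Its insertion probably disrupts grh, although that is unmapped. Scaling up would achieve nothing.

I'll order ubi-GFP on the matching FRT instead, heat-shock grh/GFP larvae carrying hsFLP, and give the adult females GFP-free mates. Only mutant clones yield dark embryos, so I'll pick those by hand while they're alive.

I also can't equate stripeless with zygotic null, because ftz-lacZ balancers may escape detection without maternal Grh. Unless about half stain, I'll validate another marker or leave genotypes unassigned.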